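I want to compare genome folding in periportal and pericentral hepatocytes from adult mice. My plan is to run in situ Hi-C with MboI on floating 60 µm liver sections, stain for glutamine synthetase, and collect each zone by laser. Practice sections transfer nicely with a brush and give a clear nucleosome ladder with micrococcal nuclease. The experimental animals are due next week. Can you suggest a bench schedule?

Change to 8–10 µm sections before using those animals. At 60 µm, expect poor MboI digestion and therefore few ends to ligate. Your ladder shows that the tissue is not overfixed, but micrococcal nuclease works at thicknesses where MboI fails.

This week, compare MboI on 10 and 60 µm practice sections, since the cutoff has narrow support and could shift with your conditions. Look for DNA that drops into a smear and recovers a tight upper band after ligation.

On day one, give small liver blocks 4 hours in 1% paraformaldehyde at 17°C and quench with glycine. This makes even thin sections strong enough. Cut in ice-cold PBS, starting at 0.5 mm/s and 0.75 mm amplitude. Use 0.2% Tween-20 lysis buffer for 20 minutes on ice, 1.2% SDS for an hour at 65°C, and 1% Triton X-100 for 15 minutes at 37°C. Leave in MboI overnight at 37°C.

On day two, fill in with biotin for 2 hours at 37°C and ligate for 8 hours at 25°C.

On day three, stain and dissect, taking around 1,500 nuclear profiles per zone for roughly 80 kb resolution.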